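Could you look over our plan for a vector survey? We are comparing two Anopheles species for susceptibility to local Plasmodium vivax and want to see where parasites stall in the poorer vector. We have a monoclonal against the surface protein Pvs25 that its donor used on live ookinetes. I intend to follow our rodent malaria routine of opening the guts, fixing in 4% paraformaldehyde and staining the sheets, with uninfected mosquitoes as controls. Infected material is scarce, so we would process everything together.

Spend your first infected material on finding out whether the antibody still binds after fixation. In P. falciparum, clone 32F71 against the related protein Pfs25 apparently loses recognition of ookinetes after paraformaldehyde, making infected guts look empty. Your antibody may be unaffected, but binding to live cells does not settle that. Uninfected mosquitoes cannot settle it either, since a failed stain leaves them just as clean.

1. Collect bloodmeal ookinetes from the better vector and confirm their presence in a Giemsa smear.

2. Divide that material. Stain one portion unfixed and another after your exact paraformaldehyde treatment. Air-dry a third on coated slides and fix it for two minutes in ice-cold acetone. Treat uninfected material alike, and keep antibody concentration and imaging settings constant.

3. If the paraformaldehyde portion stains well, confirm this on infected sheets and proceed. If only the other portions stain, drop that fixation. Do not assume a shorter exposure is safe.

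4. Without a validated sheet stain, locate invading ookinetes in complete, oriented series of 2 µm Giemsa-stained sections of blood-filled guts. Allow several hundred sections per gut and examine at 400–1000×. Follow each parasite through adjacent sections, and score it once as outside the epithelium on the lumen side, within it, or an oocyst.

5. For early oocysts, try intact, unfixed guts in antibody and PBS without detergent. Titrate, starting with 30 minutes at room temperature, then wash, mount in a known orientation and image promptly within containment.

6. If acetone preserved binding, use those smears for bloodmeal counts. They give no positional information.

7. Keep mosquitoes from every cohort for conventional mature oocyst counts. Plentiful oocysts after blank early preparations mean that detection failed.

Pilot the sampling times, because the P. falciparum windows of 28–32 hours for invasion and 56–62 hours for early oocysts may not transfer.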